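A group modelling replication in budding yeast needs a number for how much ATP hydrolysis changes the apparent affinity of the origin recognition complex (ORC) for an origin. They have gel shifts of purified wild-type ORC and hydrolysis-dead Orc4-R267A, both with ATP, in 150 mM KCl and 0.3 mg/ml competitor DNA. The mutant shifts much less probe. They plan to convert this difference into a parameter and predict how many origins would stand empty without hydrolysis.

Start with what produces a shifted band. When ORC is in excess over probe, simple binding gives a bound fraction f = C/(C + K), where C is the ORC concentration and K is the apparent dissociation constant in that buffer. Hence K = C(1 − f)/f.

Let blocking hydrolysis multiply K by H, and let any other effect of the substitution multiply it by M. The existing gels give K(mutant)/K(wild type) = H × M. The model needs H, so this comparison works only if M is one.

Here it is not. R267A can look normal in mild footprinting assays, but in these stringent gel shifts it lacks the roughly sevenfold stimulation that ATP gives wild type. Wild type with ATPγS binds about as well as with ATP, although hydrolysis is suppressed. That comparison removes M, which leads to the procedure.

1. Run both proteins with ATP, ATPγS and no nucleotide in your buffer, below saturation. Treat nucleotide-free mixtures with apyrase before adding ORC.
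2. Include an Orc1 Walker A mutant as a reference for defective ATP binding, and a probe with a disrupted ORC site to test specificity.
3. Calculate f = shifted/(shifted + free) from the single-ORC band. Normalise to wild type with ATP on the same gel, keeping the raw fractions for calculating K.
4. For each protein, divide f with ATP by f without nucleotide. A ratio near one means stimulation is lost.
5. Estimate H as K(wild type, ATPγS)/K(wild type, ATP). Check turnover during long incubations, because ATPγS is slowly hydrolysed.

Expect H near one. Using the mutant would wrongly predict many empty origins.

The evidence for this defect rests on one origin, so repeat the comparison on those being modelled. Measure dissociation separately if the model needs rates. Do not extend the comparison to mixtures containing Cdc6 or Mcm2–7, whose hydrolysis ATPγS also inhibits.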